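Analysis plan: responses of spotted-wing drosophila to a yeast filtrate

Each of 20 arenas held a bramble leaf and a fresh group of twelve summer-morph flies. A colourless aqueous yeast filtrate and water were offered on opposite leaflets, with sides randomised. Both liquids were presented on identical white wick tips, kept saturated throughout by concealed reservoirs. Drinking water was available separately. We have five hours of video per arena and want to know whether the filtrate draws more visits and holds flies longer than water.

Water sets too low a baseline when a bait is a lasting, moist, visible object and the control is a bare droplet that soon disappears. Flies may then favour the bait regardless of its ingredients, and a plain agar blank is needed. Here, both liquids reach the flies through identical, continuously wet wicks. The water station already matches the filtrate station in shape, appearance, moisture and persistence, so we will use it as the control and proceed with the ordinary paired analysis.

1. A scorer unaware of the treatments will count arrivals at each wick and total the seconds of contact over the full five hours. A visit begins when a fly touches a wick and ends when it leaves.

2. Each arena will contribute one pair of totals for each measure. The sample size is 20, because flies sharing an arena, and repeat visits by one fly, are not independent.

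3. We will subtract water visits from filtrate visits within each arena and apply a two-sided paired permutation test at the 5% level, swapping treatment labels within arenas.

4. We will analyse contact time separately in the same way, interpreting it as arrestment. A liquid could hold flies longer without drawing more arrivals.

5. For each measure, we will divide the filtrate mean by the water mean. We will obtain a 95% confidence interval by resampling whole arenas 10,000 times and taking the 2.5th and 97.5th percentiles of that ratio.

6. We will plot the paired totals to show whether any single arena drives the result.

A ratio clearly above one will support a response to the filtrate's contents. An interval spanning one will be reported as inconclusive, without claiming equivalence. Conclusions will apply to these summer-morph flies at close range and will not extend to long-range attraction or field performance.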